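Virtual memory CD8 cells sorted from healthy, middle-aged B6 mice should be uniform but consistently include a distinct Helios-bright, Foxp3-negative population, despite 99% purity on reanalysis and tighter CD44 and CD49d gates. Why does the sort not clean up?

The Helios-bright cells are most likely Ly49-positive regulatory CD8 T cells, a normal population in B6 mice that tends to peak in middle age. They are Foxp3 negative, CD44 high, CD122 high and largely CD49d low, so they sit inside the virtual memory gate. Your 99% purity shows that the cells match that gate, and tightening it cannot separate subsets that share those markers.

Ly49 may not separate them cleanly in every colony, so check first. Stain one unsorted spleen with your panel plus anti-Ly49C/I/F/H (clone 14B11), then use a Foxp3 fixation kit and stain for Helios. Include fluorescence-minus-one controls and, if possible, a young mouse. Plot Ly49 against Helios within your virtual memory gate and act on the pattern:

1. If the Helios-bright cells are mostly Ly49 positive, add 14B11 in a bright color to the sort and collect the negative fraction. This clone covers Ly49F, the predominant family member on these cells. Expect strong depletion with a few Helios-positive cells remaining, since the overlap is imperfect. Adding Ly49A and Ly49G2 catches some that 14B11 misses.
2. If many are Ly49 negative, check PD-1, because chronically stimulated or self-reactive cells can also express Helios and accumulate with age. Your CD49d gate should remove most, and excluding PD-1-positive cells will help with the rest.
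3. If neither marker accounts for them, look for unconventional T cells, particularly if you gate on CD8α alone. Requiring TCRβ and CD8β removes γδ and CD8αα cells.

Should a population persist, include Helios in your endpoint stain and analyze positive and negative cells separately. Helios staining requires fixation, so sorting live cells on it would take a reporter mouse.

On the next sort, I would collect both Ly49 fractions, fix a small aliquot of each to check Helios, and run them side by side in your assay. Treat the positive fraction as enriched for regulatory cells rather than pure. The conventional virtual memory gate includes the Ly49-positive cells, so report any exclusion. Record their frequency in each mouse too, because an apparent functional change with age could simply reflect a changing mixture.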